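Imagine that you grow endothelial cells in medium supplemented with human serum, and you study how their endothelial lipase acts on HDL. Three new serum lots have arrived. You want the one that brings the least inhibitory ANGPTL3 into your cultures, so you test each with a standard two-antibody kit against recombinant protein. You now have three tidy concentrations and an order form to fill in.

Before you order, ask what you counted. Inhibition takes three chains assembled together. Your standard is largely in that state, whereas limited evidence suggests that most serum ANGPTL3 consists of inactive single chains. Antibodies against two different sites detect both, inflating the active amount twofold or more. So rank the lots using one monoclonal as both catcher and reporter, which demands multiple copies of its site. Prove this on size-separated serum: added wild-type trimer should boost the early peak, while an added monomeric mutant should register essentially only in the kit.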